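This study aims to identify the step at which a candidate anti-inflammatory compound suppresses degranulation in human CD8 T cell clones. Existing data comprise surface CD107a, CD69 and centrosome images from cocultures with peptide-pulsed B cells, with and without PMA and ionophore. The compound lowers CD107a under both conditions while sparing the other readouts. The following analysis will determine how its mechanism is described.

Calling the compound an exocytosis inhibitor now could mislabel an adhesion inhibitor. PMA and ionophore leave the need for integrin-mediated contact in place, and CD69 and centrosome polarisation can survive its disruption.

We will add target-free wells and calculate CD107a with stimulants plus targets minus CD107a with stimulants alone. Selective loss of this difference will prompt conjugation and ICAM-1 adhesion assays. Suppression of a clearly detectable target-free response will favour impaired secretion.

Because the largely murine evidence is mixed across laboratories, we will verify contact dependence using LFA-1 blockade in vehicle-treated clones.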